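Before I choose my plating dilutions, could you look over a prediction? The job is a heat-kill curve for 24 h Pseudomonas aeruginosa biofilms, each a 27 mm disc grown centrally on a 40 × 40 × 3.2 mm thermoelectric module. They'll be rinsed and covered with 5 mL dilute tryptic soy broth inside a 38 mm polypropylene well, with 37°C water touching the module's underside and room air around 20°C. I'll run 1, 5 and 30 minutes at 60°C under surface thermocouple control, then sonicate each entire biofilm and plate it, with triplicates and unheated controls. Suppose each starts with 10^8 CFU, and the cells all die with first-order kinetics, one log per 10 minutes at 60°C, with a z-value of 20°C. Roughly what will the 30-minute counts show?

Thirty minutes at one log per ten minutes gives three logs. Could a cool rim shelter enough cells to spoil that? The disc sits 6.5 mm inside the module's edges, heat arrives across the whole face, and the ceramic spreads it, so I'd expect the rim to be within a degree or two. With a z-value of 20°C, even 2°C cooler still gives about 2.4 logs. If a quarter of the cells were that cool, total survivors would rise less than twofold, which a tenfold dilution series easily covers. Expect roughly 10^5 CFU per biofilm. From 5 mL of sonicate, plating 100 µL at 10^-1 should give around 200 colonies.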